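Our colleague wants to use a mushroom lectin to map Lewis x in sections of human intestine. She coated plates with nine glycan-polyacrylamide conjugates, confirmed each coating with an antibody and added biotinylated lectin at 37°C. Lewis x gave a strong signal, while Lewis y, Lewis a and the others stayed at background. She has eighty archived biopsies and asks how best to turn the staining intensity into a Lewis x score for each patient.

Most people would optimize the staining and start scoring. However, that score measures Lewis x only if the lectin ignores the other glycans in the tissue, and her eight negatives are still unresolved. A glycan can fail on polyacrylamide yet bind on albumin, because conjugates differ in spacer, core sugars, density and adsorption. Her antibodies show that the glycans were present, but the lectin may need them displayed differently. Any ligand she missed would be scored as Lewis x.

Before using the biopsies, she should do the following.

1. Obtain all nine glycans on both polyacrylamide and human serum albumin, plus both glycan-free carriers. This is the essential change. Flag anything sold in only one form.
2. Note each product's structure, spacer and loading. Choose versions with the precursor chain where possible, since shortened epitopes can fail.
3. Coat the pairs side by side at about 10 µg/ml, confirm coating and titrate the lectin. Subtract the matching carrier blank, and rank glycans only within a carrier.
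4. Run the assay at 4°C as well as 37°C, since weak binding may appear only in the cold.
5. Check the pattern on fucosyltransferase-transfected cells and empty-vector controls. Cells carry many glycans, so agreement supports an assignment without proving it.
6. Confirm each hit by preincubating the lectin with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate.

A reproducible, specific signal on either carrier counts as binding, and she should state the carrier and temperature. If the carriers disagree, she should show both results without averaging and call the binding presentation-dependent. "No detectable binding" requires failure on both carriers at both temperatures, with working controls and no contradiction from the cells.

There is too little evidence to say how often one carrier hides a ligand, so her original reading may hold. If another ligand appears, the stain cannot be scored as Lewis x alone.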